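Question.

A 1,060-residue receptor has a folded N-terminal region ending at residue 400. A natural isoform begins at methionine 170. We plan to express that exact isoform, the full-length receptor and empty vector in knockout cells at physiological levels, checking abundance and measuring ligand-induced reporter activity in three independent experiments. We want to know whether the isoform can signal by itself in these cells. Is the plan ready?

Model answer.

Endogenous receptor might ordinarily obscure the comparison, but these cells have none.

The construct begins inside a fold, and a partly removed structure can suppress what remains. A protein truncated in this way may be inactive despite normal abundance, yet work after a longer deletion. That misleads anyone who infers that the missing region is required.

No such inference is sought here. The natural isoform carries the same remnant as the construct, so any interference from residues 170 to 400 belongs to the behaviour being measured. Recovery with a longer deletion could not change the answer.

The plan is ready. Run the three groups, express the isoform's response as a percentage of full-length activity above empty vector, and report whether it signals in these cells.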